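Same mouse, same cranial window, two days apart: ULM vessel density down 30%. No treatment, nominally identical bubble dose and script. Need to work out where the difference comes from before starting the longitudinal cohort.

Most likely fewer bubbles reached the brain, since vial age, mixing and tail vein delivery all change the effective dose. Plot localizations over time, then compare density at equal track counts in the same region. If the gap closes and large vessel speeds match, suspect delivery. Standardize preparation, infuse through a catheter and acquire to a fixed count.

If it persists, compare landmarks. Different penetrating vessels mean a shifted plane, which you can fix by matching a reference power Doppler image. Dimmer tissue signal suggests trapped air or window changes, so recouple first. Changed speeds point to physiology, so match anesthetic depth, temperature and time since induction, and allow a fresh window a week or two to settle.

Before the cohort, repeat scans in three mice, within and between days, to find your smallest detectable change.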